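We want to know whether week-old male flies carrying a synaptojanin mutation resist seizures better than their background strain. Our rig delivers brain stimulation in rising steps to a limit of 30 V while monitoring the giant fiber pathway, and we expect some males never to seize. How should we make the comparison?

If thresholds are fixed, every fly with a threshold at or below 30 V seizes eventually, so the starting voltage cannot change the fraction seizing. Yet few AP-2µ knockdown flies seize starting from 5 V, and most do from 20 V, probably owing to the overall schedule. Failure to seize therefore need not imply a high threshold. Since the gap varies by genotype, randomize both your strains between those two starts in shared sessions and compare fractions seizing by 30 V. If starting high gives more, report schedule dependence instead of assigning high thresholds.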